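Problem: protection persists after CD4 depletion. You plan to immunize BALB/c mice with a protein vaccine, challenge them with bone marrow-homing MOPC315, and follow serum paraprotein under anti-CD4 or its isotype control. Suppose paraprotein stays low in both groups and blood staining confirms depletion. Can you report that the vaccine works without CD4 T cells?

Not yet. Anti-CD4 itself appears to slow this myeloma in vaccinated BALB/c mice, and that could cancel the extra growth from losing protective cells. Neither a nonbinding isotype nor confirmed depletion excludes this.

Challenge unvaccinated mice and compare anti-CD4 with isotype, side by side on your schedule. If anti-CD4 slows growth, try transferring vaccinated donors' T cells, with or without the CD4 subset, into separate naive mice before challenge. Pilot this antibody-free test, since it may not work here. Until you exclude an offsetting effect, report the CD4 contribution as undetermined.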